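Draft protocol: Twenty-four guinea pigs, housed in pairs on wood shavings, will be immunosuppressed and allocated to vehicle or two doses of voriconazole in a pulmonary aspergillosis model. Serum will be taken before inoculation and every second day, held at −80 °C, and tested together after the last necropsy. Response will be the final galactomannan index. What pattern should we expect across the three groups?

Comments: The draft commits every animal before anyone sees its starting value. A marker can report on treatment only if the disease is what raises it. Subjects with a large signal of their own may stay high through a complete cure, and a stored baseline reveals this only when it's too late to substitute others.

You hope for controls that start low and rise, with smaller rises under treatment. In rabbits, however, some uninfected animals have persistently high galactomannan, sometimes above an index of 3. The cause is unknown, so I can only suspect the same of guinea pigs. If it occurs, expect flat, high profiles scattered among the groups, making voriconazole look less effective and perhaps obscuring the difference between doses. Subtracting the starting value won't reliably help near the assay's ceiling.

Reading the baselines early will settle whether your animals are affected:

1. Assay serum during acclimatisation, before immunosuppression.
2. Prespecify an eligibility cutoff, starting from 0.5 and checking that it suits uninfected guinea pigs.
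3. Confirm positives with a fresh bleed and replace persistent ones. Let the first batch determine how many reserves you buy.
4. Retest within a day before inoculation, and allocate only with those results in hand.
5. Batch the subsequent sera, retaining any animal that first turns positive after inoculation.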